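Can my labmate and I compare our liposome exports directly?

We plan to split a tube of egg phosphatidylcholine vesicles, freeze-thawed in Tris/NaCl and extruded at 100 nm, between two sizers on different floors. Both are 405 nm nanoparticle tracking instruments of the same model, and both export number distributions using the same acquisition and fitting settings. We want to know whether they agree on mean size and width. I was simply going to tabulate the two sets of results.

Yes, tabulate them as they are.

The comparison that causes trouble with extruded phosphatidylcholine vesicles is nanoparticle tracking against dynamic light scattering (DLS). Tracking counts particles, whereas DLS weights them by the light they scatter, so people convert the counts to intensity weighting with a thin-shell model. That does little to bring the means together and makes the vesicles look more uniform than DLS indicates.

Both of your instruments count particles, with matching optics and analysis. No scattering model is applied to either distribution, and there is no DLS polydispersity index to match. Your two exports already describe the same quantity, which is just what a question about agreement requires.

For each export, take the bin diameters d and number fractions p. The mean is μ = Σpd, and the standard deviation is the square root of Σp(d − μ)². Give each instrument a row in your table, then compare the two means and the two standard deviations directly, as you planned.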